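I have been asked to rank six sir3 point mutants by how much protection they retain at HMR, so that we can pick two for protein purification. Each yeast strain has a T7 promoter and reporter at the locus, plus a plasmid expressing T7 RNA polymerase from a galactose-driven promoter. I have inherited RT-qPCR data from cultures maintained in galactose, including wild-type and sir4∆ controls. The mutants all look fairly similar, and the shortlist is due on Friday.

Ordinarily I would rank these steady-state values, but silent chromatin leaks under prolonged polymerase exposure. Protection of a hundredfold or more can shrink to a fewfold, which could make quite different alleles look alike.

Before choosing proteins, I need fresh cultures grown in 2% raffinose. I will add galactose to 2% and collect RNA at 0, 0.5, 1, 2, 4 and 8 hours. Then I will rank by normalized sir4∆ signal divided by each mutant's, probably at two hours, provided sir4∆ is strong and wild type is still near baseline.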